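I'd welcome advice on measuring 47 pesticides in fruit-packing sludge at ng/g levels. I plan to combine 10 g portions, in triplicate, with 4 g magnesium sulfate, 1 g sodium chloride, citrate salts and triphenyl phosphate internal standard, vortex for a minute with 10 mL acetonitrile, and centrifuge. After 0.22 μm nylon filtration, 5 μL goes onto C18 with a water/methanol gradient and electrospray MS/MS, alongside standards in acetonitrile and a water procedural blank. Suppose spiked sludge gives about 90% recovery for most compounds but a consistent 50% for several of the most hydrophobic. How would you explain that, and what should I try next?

In this QuEChERS extraction, salts drive the pesticides into an acetonitrile layer, along with some of the sludge's waxes, lipids and surfactants. With no cleanup, these reach the column, and the greasy components elute late, near your most hydrophobic pesticides, where they can suppress electrospray ionisation. Because your standards are in pure solvent, the recovery you calculate combines physical recovery with this change in response.

The 50% therefore does not yet show that half the pesticide was left behind. Ion suppression is my leading suspect, but incomplete extraction is also credible, since hydrophobic compounds bind to organic solids and one minute of vortexing is brief. Both can be very reproducible. Triphenyl phosphate only corrects compounds that behave like it, and a water blank contains none of the relevant matrix. Nylon adsorption is less likely from an acetonitrile-rich extract.

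To separate these, prepare sludge spiked before extraction, final filtered extract spiked afterwards, and a solvent standard, all at the same nominal final concentration. Run unspiked sludge too, subtract its native residues, and compare raw peak areas. The ratio of the before-extraction spike to the after-extraction spike gives physical recovery. The ratio of the after-extraction spike to the solvent standard gives the matrix effect.

If the after-extraction spike also reads about 50%, suppression explains the shortfall. Use matrix-matched calibration, standard addition or isotopically labelled analogues. Diluting five- to tenfold may help if sensitivity allows, as may dispersive cleanup with C18 and PSA, although PSA can remove acidic pesticides.

If it reads near 100%, the loss is in preparation. Compare a filtered and an unfiltered aliquot, then try shaking with acetonitrile for 10–15 minutes before adding the salts, or extracting twice. An intermediate result means both processes contribute. Run this comparison first, because stronger extraction can bring out more matrix and worsen suppression.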